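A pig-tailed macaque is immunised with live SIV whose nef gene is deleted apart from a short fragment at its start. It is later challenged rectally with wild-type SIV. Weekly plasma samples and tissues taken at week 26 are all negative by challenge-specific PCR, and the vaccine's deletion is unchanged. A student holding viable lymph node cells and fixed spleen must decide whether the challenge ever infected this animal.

**Why is PCR insufficient here?** Virus could have entered cells, made protein and then been suppressed or eliminated without ever being detected.

**What should the student test?** She should measure node T cell responses to Nef peptides, omitting the retained fragment, and stain spleen for wild-type Nef alone. The vaccine cannot supply these targets. Neither test is well validated, so unchallenged vaccinees should be tested for comparison.

**How should a reproducible positive be reported?** It indicates probable controlled or cleared infection, a category kept apart from both viraemic and entirely negative animals.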